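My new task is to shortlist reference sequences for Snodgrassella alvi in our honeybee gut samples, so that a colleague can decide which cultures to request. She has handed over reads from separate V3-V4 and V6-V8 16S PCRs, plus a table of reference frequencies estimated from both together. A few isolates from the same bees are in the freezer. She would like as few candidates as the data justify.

I should reconstruct each gut community from V3-V4 alone and V6-V8 alone, using her settings, and compare both with the combined result. Her table comes from fitting read counts, so a second region can add candidates as well as remove them. If one PCR favours Snodgrassella, references predicted to amplify only there can soak up the surplus. Erroneous reads can also support near matches.

For each run, I will keep all the S. alvi groups, spread each group's frequency evenly over its indistinguishable references, and rescale so that the species sums to one. Those proportions p give me the ambiguity, exp(−Σ p ln p). I will send her all three values and tentatively recommend the least ambiguous list.

I expect a single region to win for a fair minority of species, though the evidence for that is limited. If it happens here, I will look for unequal regional counts. A tight list could still be wrong, so I will check it against both read sets and get full-length Sanger sequences from the frozen isolates.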